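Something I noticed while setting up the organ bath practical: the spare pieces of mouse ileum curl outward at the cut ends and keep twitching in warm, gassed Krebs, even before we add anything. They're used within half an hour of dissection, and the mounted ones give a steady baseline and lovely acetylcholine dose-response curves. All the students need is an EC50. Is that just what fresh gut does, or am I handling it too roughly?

That's just what healthy, fresh ileum does. The twitching is spontaneous activity driven by the gut's own pacemaker cells, and the ends curl because the cut muscle retracts and rolls the mucosa outward. Rough handling tends to give weak or erratic responses, so your steady baselines and good curves suggest your technique is fine for an EC50.

Carry on as you are. If the spares need to last through a long class, keep them in cold, pregassed Krebs, then allow about 30 minutes in the warm bath, with a couple of washes, before dosing.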